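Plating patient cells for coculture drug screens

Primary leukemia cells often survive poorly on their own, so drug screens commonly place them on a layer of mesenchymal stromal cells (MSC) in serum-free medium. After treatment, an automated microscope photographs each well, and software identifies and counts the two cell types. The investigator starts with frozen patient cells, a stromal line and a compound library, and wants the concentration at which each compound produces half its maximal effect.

The medium in which the leukemia cells arrive can decide whether the images are countable. Fresh medium is the obvious choice, but leukemia cells added in it can detach the stroma. Holes open within a day and may develop into dense clumps of both cell types. Stromal counts drop, leukemia counts scatter, and fitted potencies become unreliable. Wells containing only stroma remain intact, and two aliquots from one patient may behave differently. Medium conditioned on MSC should therefore be used routinely, even after a successful pilot.

Begin about six days before thawing by seeding separate MSC dishes in growth medium. With three days to go, when they are about 70% confluent, rinse them with PBS and supply serum-free screening medium, such as AIM-V. One day before thawing, seed washed MSC into the assay plates directly in fresh screening medium, which avoids a later exchange.

On thawing day, centrifuge the medium from the dishes to remove floating MSC. Use the supernatant immediately and undiluted to suspend the leukemia cells. **Leave the medium in the wells and gently add half that volume of suspension, giving one third conditioned medium.** The required density equals the cells wanted per well divided by the volume added. In 1536-well plates, 900 MSC in 4 µL receive 5,000 leukemia cells in 2 µL. For 384-well plates, 30 µL plus 15 µL is reasonable but untested. Adjust cell numbers until the layer is continuous and nuclei are separable.

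Add drugs in minimal volume after 24 hours and image 72 hours later. Examine cocultures at both times, and check vehicle wells for low MSC counts and inconsistent replicates. Strong detachment still occurs occasionally and calls for a repeat.

The mechanism is unknown, and support for the procedure is limited to one immortalized MSC line. Each laboratory should test several samples in both media. Viability may be slightly lower in conditioned medium on the first day, but where both layers hold, final viability and potency should agree as well as independent repeats.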